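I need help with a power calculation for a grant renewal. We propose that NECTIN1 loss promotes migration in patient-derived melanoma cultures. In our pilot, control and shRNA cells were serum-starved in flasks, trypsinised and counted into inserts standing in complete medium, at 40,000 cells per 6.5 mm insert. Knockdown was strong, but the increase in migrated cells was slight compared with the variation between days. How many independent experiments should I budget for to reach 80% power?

I would get a new effect estimate before calculating anything. Your density is sensible, but the controls entered the gradient with their junctions freshly destroyed. They could cross before reconnecting, much as cells without NECTIN1 do. Powering on that pilot may commit you to many repeats of an assay that hides the effect.

1. Establish how long each control culture needs on the membrane to show α-catenin at cell borders while staying viable, adjusting density if necessary. Direct evidence for the settling requirement comes from a single melanoma background, so check your own cultures.
2. Harvest the cells, rinse off serum and resuspend in medium free of serum, insulin and IGF1. The last two can suppress junction formation.
3. Keep 40,000 cells per insert as your starting point, using 8 µm pores, 100–200 µL above and 600 µL below.
4. Make the crucial change by starving the cells there for 12 hours, with no serum in either chamber. Junctions can then form and remain intact for the assay.
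5. Fix extra inserts to document junctions and early crossing. Start the rest by setting them, undisturbed, into 10% serum while the upper chamber stays serum-free.
6. Fix fast cultures after about 6 hours and slow ones after 10–24 hours. Take the ratio of shRNA to control counts in each of several independent experiments.
7. Include both groups with and without settling, at high and low density, with equal total starvation. Control counts should climb towards knockdown counts when contacts are missing, if your hypothesis holds.

Then take logarithms of the dense, settled ratios. With standard deviation s and a target mean log ratio d, you need approximately n = 7.85 × (s/d)² + 2 experiments for 80% power at a two-sided 5% level. Round up and choose d conservatively, because small pilots give uncertain estimates.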